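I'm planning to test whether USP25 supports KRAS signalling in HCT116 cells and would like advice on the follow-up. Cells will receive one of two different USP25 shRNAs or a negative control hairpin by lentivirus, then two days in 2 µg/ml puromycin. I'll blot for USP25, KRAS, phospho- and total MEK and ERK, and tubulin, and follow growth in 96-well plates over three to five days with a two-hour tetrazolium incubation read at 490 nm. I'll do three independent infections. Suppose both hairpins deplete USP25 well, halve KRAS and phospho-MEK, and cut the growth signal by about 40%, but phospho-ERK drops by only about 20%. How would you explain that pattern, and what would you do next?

A cell receiving one of these hairpins loses USP25 gradually and has days to adjust before lysis. As KRAS and MEK activity fall, it makes less of the ERK-induced phosphatases, such as DUSP6, so each phosphorylated ERK molecule lasts longer. The remaining active MEK can then maintain much of the phospho-ERK. The blot captures this adapted state, in which halved phospho-MEK and a 20% fall in phospho-ERK are quite compatible. A modest, sustained slowdown also compounds: over roughly four doublings, a growth rate about 18% lower gives 40% fewer cells.

The cell also experiences hairpin processing, infection and puromycin, so off-target silencing or toxicity deserves consideration. However, two different sequences would have to produce the same KRAS, MEK and growth changes through unintended targets, which is unlikely. The control hairpin shares the general stresses, and toxicity alone would not readily explain KRAS halving relative to tubulin while phospho-MEK falls relative to total MEK.

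Tetrazolium reduction reflects metabolism as well as cell number, and a cell with less KRAS may reduce less dye during those two hours. That could inflate the 40%, but explaining all of it would require a large metabolic change with no slowing of division. A parallel cell count would size the contribution.

The best reading is that USP25 supports KRAS abundance, signalling and growth, with feedback buffering ERK. Next, re-express hairpin-resistant USP25 alongside a catalytically inactive version, to confirm specificity and test whether deubiquitinase activity is needed. Measure KRAS mRNA, protein half-life and ubiquitination, expecting unchanged mRNA, faster turnover and more ubiquitinated KRAS if USP25 stabilises it. To test the buffering, measure DUSP6 and follow phospho-MEK and phospho-ERK from early in knockdown, with matched feeding and rapid lysis. Finally, restoring KRAS G13D to its original level would show how much of the growth defect runs through KRAS.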